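A working number carries the properties of whatever it was measured on, and makes anything new seem more familiar than it is. Today's reading gave me an example. A dose of BAY 87-2243 that shuts down mitochondrial respiration in human cancer cells leaves mouse melanoma cells respiring, possibly because the drug's binding site differs between the species. Their growth still slows, so the borrowed dose can appear to have done its job.

That brings me to my own experiment.

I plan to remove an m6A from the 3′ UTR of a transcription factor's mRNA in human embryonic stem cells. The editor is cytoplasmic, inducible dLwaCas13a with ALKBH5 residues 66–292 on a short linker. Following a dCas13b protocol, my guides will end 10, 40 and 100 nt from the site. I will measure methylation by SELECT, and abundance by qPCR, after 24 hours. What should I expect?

My distances were established on a different protein, so they predict that protein's behaviour. They correspond to the human dose, and my editor to the mouse cells. Full-length ALKBH5 on dCas13b is said to reach about 3 kb, whereas the bare domain has a narrow window, perhaps because it holds RNA less well. I should expect little or no demethylation from all three guides. Unchanged abundance might then persuade me that the mark doesn't matter, when I had never removed it.

The drug can be titrated upward, but my fix is a particular fact about this editor, which I couldn't have deduced from ALKBH5's liking for single strands. The spacer needs to cover the methylated base. Even 3 nt away can fail, though that boundary is thinly mapped. I'll order the reverse complement of −14 to +13, counting the adenosine as 0, and two shifted 28-nt spacers that still cover it. From the best I can hope for partial removal, seen as more SELECT product.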